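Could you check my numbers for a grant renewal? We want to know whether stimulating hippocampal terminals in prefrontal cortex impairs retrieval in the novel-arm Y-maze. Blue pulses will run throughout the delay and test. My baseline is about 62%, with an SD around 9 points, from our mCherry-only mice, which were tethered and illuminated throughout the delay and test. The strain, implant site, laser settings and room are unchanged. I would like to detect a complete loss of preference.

You can use that baseline in an ordinary power calculation. An old control mean becomes risky when it comes from sample-phase illumination and the new experiment moves light into the delay and test. That change can leave even opsin-free mice at chance, possibly through distraction. Your mCherry animals already received the intended schedule, so any effect of the light is included in their score.

First, calculate the expected difference. Complete loss takes preference from 62% to the chance level of 50%, making D equal to 12 points.

Next, use n ≈ 16 × SD²/D², which gives 80% power at a two-sided 5% level. Your figures give 16 × 81/144, or nine mice per group. The approximation runs slightly low for small groups, so aim for ten usable animals in each, plus your normal allowance for missed placements. Detecting half the loss would take about four times as many.

Finally, run concurrent controls, confirm that they exceed chance, and compare them with the opsin group. You need no extra pilot or baseline discount.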